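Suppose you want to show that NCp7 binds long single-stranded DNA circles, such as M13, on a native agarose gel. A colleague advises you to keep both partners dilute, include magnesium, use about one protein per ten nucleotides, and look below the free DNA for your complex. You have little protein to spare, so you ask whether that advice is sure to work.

Consider what happens if you ignore it. You search above the free band, find little, and add more protein. Eventually DNA smears or sticks in the well, and you call that binding. You have now measured aggregation and overlooked the individual complexes. NCp7 pulls a loose coil into a small particle, which travels through agarose faster than the naked circle. The clumping of those particles is a second, slower event.

So yes, on M13 circles in 1% agarose, the advice works. The DNA accelerates, and its mobility keeps rising until saturation, at around one protein for every eight to ten nucleotides.

Here is how you do it. Put the DNA at one nanogram per microlitre, roughly three micromolar in nucleotides. Titrate NCp7 through saturation, which you should expect at about 300 to 375 nanomolar. Use 20 millimolar Tris-HCl at pH 7.4, 100 millimolar sodium chloride, and one millimolar each of magnesium chloride and DTT. Give the tubes half an hour at 37 degrees, because compaction is delayed in the cold. Treat a tube of DNA alone exactly the same way.

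Load them together on a 25 centimetre, 1% gel in half-strength TBE. Run at three volts per centimetre for 17 to 18 hours at room temperature, and then stain. Whether another gel format would do as well is an open question, so start with this one.

If you see smearing, dilute the protein and the DNA together, staying at one per ten nucleotides. Avoid linear strands, low salt and surplus protein, all of which favour clumping. But don't pile in sodium or magnesium, because they also compete with the protein.

Finally, inspect the whole lane. Write down whatever trails as aggregation, and score the band out in front as your shift.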